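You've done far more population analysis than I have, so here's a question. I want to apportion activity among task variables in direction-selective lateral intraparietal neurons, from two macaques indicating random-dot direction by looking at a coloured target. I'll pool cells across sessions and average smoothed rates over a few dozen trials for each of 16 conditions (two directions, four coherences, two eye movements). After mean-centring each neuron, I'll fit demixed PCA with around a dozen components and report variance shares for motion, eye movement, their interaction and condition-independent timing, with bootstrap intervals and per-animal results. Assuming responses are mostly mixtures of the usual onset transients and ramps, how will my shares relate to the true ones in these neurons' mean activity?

My first thought is that they should be close, since your fully crossed design lets the variance split cleanly among those terms. What could undo that? A dozen components could shortchange a variable whose activity was spread over many dimensions, as in a long sequence of brief responses. But mixtures of transients and ramps occupy few dimensions, so little signal should be lost. Leftover trial noise could pad the smallest shares, though averaging a few dozen trials cuts its variance roughly thirtyfold, and smoothing and keeping only the leading components remove more. So the first reading holds: your shares should approximate the true ones for these neurons, probably within a few percentage points.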